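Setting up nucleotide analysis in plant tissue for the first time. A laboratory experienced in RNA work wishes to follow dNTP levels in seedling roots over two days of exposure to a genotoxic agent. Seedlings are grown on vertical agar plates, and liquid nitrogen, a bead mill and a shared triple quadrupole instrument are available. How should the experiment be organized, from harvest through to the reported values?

I'd use LC-MS/MS with isotope labelled standards, starting with a pilot on untreated roots to establish the tissue needed and spike recovery, since plant dNTPs are scarce.

- Grow seedlings on nylon mesh and transfer them to treated or mock plates. Sample both at 0, 2, 8, 24 and 48 hours, with four independent pools each.
- Cut a consistent root length, since dividing tips are richest in dNTPs. Freeze about 50 to 100 mg within seconds in preweighed tubes, and store at minus 80.
- Mill frozen, then extract in cold trichloroacetic acid containing the standards. Promptly neutralize and clean up by weak anion exchange. Cold aqueous methanol is simpler, but check recovery because plant phosphatases can survive it.
- Separate on porous graphitic carbon or HILIC, avoiding persistent ion pairing reagents on a shared instrument. Confirm that dGTP separates from ATP, which has the same mass and is far more abundant.
- Randomize injections, including calibration standards, blanks and a pooled quality control.

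Report pmol per gram fresh weight against matched mock controls, with individual replicates, recovery and quantification limits. Measure all four NTPs and ADP too, as a low ATP/ADP ratio flags poor handling. Normalize to summed NTPs only if they track intact cell number, since rising NTPs can mimic dNTP depletion.

Slowed replication can leave unused dNTPs to accumulate if synthesis continues. This varies and may not hold in roots, so check each separately. Record root growth and stain with propidium iodide, because meristem arrest or cell death alone can lower dNTPs, and use your RNA expertise to confirm that damage response genes were induced.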